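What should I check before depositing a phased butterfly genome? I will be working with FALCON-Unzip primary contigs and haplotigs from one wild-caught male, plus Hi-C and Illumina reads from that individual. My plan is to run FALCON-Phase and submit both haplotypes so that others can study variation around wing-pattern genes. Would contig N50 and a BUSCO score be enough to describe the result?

No. Both can look fine while one allele of a region is missing. You also need to check that everything you put in came out. FALCON-Phase's placement script clips contigs at the limits of their alignments, which can discard tens of megabases from a gigabase assembly, heterozygous sequence among them. That knowledge comes from one purged, supplemented cassava assembly, and it may or may not carry over to a butterfly or to untouched FALCON-Unzip contigs.

1. Count k-mers in your Illumina reads with meryl, and run Merqury on the starting primaries and haplotigs. Write down their total length and joint completeness.

2. Phase with the stock settings and select unzip-style output. Shared sequence appears twice in pseudohaplotypes, so their length could conceal a loss.

3. Rerun Merqury against the same read database, and total any unplaced haplotigs separately.

4. Compare the results. You want stable length and completeness, and no enlargement of the heterozygous peak in the read-only k-mers. If that peak rises, look for the missing k-mers in the clipped ends.

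5. If they are there, change coords2hp.py so that each placement takes in the whole haplotig. Repeat placement, mincing, phasing and Merqury.

Is the edit sure to work? No. It can shrink a loss of tens of megabases to a few and keep completeness near its starting value, but it is unproven for your species, which is why you measure again. Even when the sequence returns, you have not shown that it sits in the right place or phase, so get spanning reads before describing a rescued end as a wing-pattern variant. A small increase in homozygous duplication can occur with or without the edit.

Deposit the stock result if it drops little or only redundant sequence. If it drops unique ends, deposit the edited result after seeing their k-mers restored, and flag any ends you have not validated.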